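A zoologist would naturally assume that a molar which is larger than a growth model predicts stays so however it is measured. Yet the same teeth can exceed the prediction in length and fall short in area, because width changes differently along the jaw. Remeasuring length would never expose this. A result can be precise within one view of a specimen and still depend on that view.

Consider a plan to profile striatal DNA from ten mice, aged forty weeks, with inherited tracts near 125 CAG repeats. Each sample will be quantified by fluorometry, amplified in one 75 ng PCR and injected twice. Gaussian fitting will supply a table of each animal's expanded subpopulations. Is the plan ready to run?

Each specimen is again seen in just one way, and the duplication comes after that view is fixed. Such duplicates agree whether or not the finding would survive another view. The PCR product corresponds to the chosen tooth measure, and reinjection to picking up the calipers again. The table will look too exact and may include subpopulations that do not exist. The remedy differs, however: length and area are different quantities, whereas here nominally identical reactions disagree, so the same assay must be repeated.

The plan is not ready. Local peaks among long expanded alleles shift and change height between PCRs, even at this input of roughly 10,000 genomes. Direct evidence is limited, and the cause may be that few templates amplify. Begin with three to five independent PCRs for every mouse, each run separately. Match peaks across normalized traces, and report means, standard deviations and the number of reactions showing each. If few peaks recur, report the averaged distribution and expanded fraction instead.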